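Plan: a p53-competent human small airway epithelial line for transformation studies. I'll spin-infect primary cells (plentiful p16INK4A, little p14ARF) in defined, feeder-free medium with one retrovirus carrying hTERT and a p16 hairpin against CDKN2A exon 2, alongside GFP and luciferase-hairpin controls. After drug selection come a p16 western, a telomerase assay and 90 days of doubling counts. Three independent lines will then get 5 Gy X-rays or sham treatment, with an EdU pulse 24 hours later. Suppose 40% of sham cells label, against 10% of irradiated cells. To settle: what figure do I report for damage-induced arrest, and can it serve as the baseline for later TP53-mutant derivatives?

Exon 2 is shared by the p16 and p14ARF transcripts, so the hairpin will lower both. Could that undermine the p53 response I am measuring? It would if radiation needed ARF to reach p53, but double-strand breaks signal through ATM and CHK2, which stabilise p53 and induce p21 without it. ARF mainly relays oncogenic stress, and these cells have little to begin with. Its knockdown would matter for a claim about oncogene-induced p53 activation, but should leave arrest after 5 Gy intact. Later derivatives will also carry the same hairpin, so it cannot account for a difference from their parents.

Labelling falls from 40% to 10%, a drop of 30 percentage points, and the relative reduction is 1 − 10/40 = 0.75. I will calculate this for each line against its own sham, then give the mean and spread across the three.

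I will report a 75% reduction in EdU-positive cells 24 hours after 5 Gy. This can serve as the baseline for TP53-mutant derivatives assayed identically at comparable passage.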